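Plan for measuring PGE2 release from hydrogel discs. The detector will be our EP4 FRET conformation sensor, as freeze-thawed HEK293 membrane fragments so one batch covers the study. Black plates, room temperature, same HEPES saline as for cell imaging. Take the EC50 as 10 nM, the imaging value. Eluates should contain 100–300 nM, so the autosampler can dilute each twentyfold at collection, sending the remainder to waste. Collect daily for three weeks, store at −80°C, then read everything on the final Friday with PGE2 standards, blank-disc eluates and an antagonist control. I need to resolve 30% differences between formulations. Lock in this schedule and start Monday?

A PGE2 molecule leaves the disc, waits up to a day for collection, is diluted to 5–15 nM, and sits frozen for up to three weeks. Storage at −80°C should preserve it reasonably well, and blank-disc eluates and the antagonist address matrix signals and specificity. The dilution is also well centred, provided the receptor it finally meets has an EC50 of 10 nM.

That value, however, came from a receptor in a living cell, with a voltage across the membrane, low sodium on the inner face, and GTP continually releasing bound G protein. After fragmentation and thawing, the voltage is gone, both faces see the same saline, and GTP has washed away. Any remaining G protein may hold the receptor in a high-affinity state, whereas loss of coupling could lower affinity. Using the imaging buffer restores none of the original interior conditions. The EC50 could therefore move severalfold, and the FRET amplitude could shrink as well.

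Even at the midpoint of a simple binding curve, a 30% concentration increase changes the signal by only about 6.5% of its full range. If the EC50 were 1 nM, samples at 10 and 13 nM would differ by about 2%. Standards on the final Friday would reveal the problem but could not restore resolution. Saturating samples might be rescued by further dilution, if enough sample and membrane remained. If sensitivity had fallen instead, the concentrated eluate needed would have gone to waste throughout the study.

The dilution should therefore be fixed only after one plate is run on a thawed aliquot of the actual membrane batch, with a full, replicated PGE2 curve under the final reading conditions. If the midpoint is near 10 nM and the scatter allows a 30% difference to be resolved, start Monday as written. If it has shifted, reset the dilution to place the eluates around the measured value and then start. If the response is too weak at every concentration, postpone collection until the detector works.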